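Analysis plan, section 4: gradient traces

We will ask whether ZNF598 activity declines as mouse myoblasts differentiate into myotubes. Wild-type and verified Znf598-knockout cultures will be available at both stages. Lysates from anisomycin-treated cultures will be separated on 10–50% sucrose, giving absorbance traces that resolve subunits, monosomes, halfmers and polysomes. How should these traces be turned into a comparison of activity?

We will first establish which signals distinguish wild type from knockout at each stage, using triplicates with and without anisomycin at a piloted time. Polysomes, 80S and 60S will be expressed as changes from untreated, with halfmers reported separately. In human cells, halfmers can outlast ZNF598 loss while the shift from polysomes into 60S and 80S weakens. Mouse muscle may differ, but relying on halfmers risks hiding a decline. We will compare stages using only signals that separate the genotypes. If none does, we will adjust dose and timing before drawing conclusions.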